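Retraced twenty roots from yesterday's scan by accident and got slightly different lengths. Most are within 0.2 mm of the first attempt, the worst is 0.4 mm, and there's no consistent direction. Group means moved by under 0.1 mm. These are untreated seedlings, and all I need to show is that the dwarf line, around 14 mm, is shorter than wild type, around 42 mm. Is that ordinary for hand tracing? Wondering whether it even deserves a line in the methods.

Yes, that's ordinary for hand tracing. Differences of 0.2 mm amount to a few pixels at typical scan resolutions, about what I'd expect from choosing the start point and following the curves slightly differently. With no consistent direction, there's no sign of drift, and even the worst discrepancy is tiny beside the 28 mm gap between the lines.

It doesn't need its own line in the methods. Saying that roots were traced manually from scans, with the software, resolution and sample sizes, is enough. I'll keep the first measurements, leave the repeats out of the analysis so that no root counts twice, and get on with the figure.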